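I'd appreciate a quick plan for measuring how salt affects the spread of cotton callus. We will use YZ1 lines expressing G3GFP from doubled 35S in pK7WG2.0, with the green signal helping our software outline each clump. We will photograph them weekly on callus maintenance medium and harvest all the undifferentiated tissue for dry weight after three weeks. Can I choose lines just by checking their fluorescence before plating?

Yes, that check is enough. G3GFP's weakness in this system appears in somatic embryos around four months after transformation, which is why regeneration projects should use sfGFP or Clover. You will harvest everything as callus, where G3GFP is strong.

Pick several independent lines that are clearly brighter than empty-vector callus, and split each across all salt levels, including a control without added salt. Photograph them at one unsaturated exposure, then compare the outlined areas and final dry weights. Go ahead with the construct you have.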